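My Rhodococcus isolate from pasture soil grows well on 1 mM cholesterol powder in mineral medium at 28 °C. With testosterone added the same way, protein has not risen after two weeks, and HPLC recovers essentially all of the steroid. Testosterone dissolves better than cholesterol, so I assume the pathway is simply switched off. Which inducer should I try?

Change how you supply the testosterone before trying inducers. A strain can handle cholesterol unaided and still need a carrier for a more soluble steroid, so your cholesterol flasks do not validate the testosterone ones. This is known from only a few strains and has no established mechanism, but it is easy to check.

Set up 1 mM testosterone alone, with 0.5–1.5% methyl-β-cyclodextrin, and with 0.05–0.5% tyloxapol. Include all three, because your isolate may respond to just one. Confirm on a familiar substrate that it tolerates those doses.

For each treatment, subtract the protein in a matching steroid-free culture to get net growth. Extract whole flasks and calculate removal as 1 − (testosterone in culture ÷ testosterone in a matching uninoculated flask), watching for metabolite peaks. If growth and removal reproducibly coincide in any treatment, the isolate uses testosterone as its sole carbon source.

If all three fail, repeat them with an extra substrate it grows on. Loss of testosterone there shows metabolism, though not growth on the steroid alone.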